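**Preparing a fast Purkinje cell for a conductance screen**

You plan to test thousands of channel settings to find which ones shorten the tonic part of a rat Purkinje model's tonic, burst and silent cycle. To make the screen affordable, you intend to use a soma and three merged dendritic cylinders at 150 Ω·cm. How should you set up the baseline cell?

**Problem.** Such heavy merging shortens the tree and eliminates the tonic phase, leaving your screen nothing to measure. Loading the dendrites does not cure this.

**Fix.** Join the soma to the cylinders through one long, narrow compartment with the dendrites' active and passive properties, and refit extracellular potassium accumulation.

1. Begin with a length of 400 µm and a diameter of 3 µm. These starting values are for 250 Ω·cm, so the length needs tuning at your 150.
2. Assign smooth-dendrite capacitance to the link and first cylinder, and spiny-dendrite capacitance to the others.
3. At each geometry, compute C = original dendritic area / reduced dendritic area, including the link. Scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
4. Adjust length until every original mode appears. Extend it if tonic spiking is absent, and try both shorter and longer if bursting is absent.
5. Match tonic duration by fitting the potassium accumulation coefficient, initially dividing it by C.

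Start the screen once the small and full cells also react similarly to sodium-potassium pump block.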